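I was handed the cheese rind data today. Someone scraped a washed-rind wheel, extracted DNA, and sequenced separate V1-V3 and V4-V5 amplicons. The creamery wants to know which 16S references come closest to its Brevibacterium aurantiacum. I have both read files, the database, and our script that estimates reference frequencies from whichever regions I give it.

My first instinct is to feed in both files and trust the result, as though the second region could only cross names off. But the script fits counts, and it expects each reference to contribute evenly to the regions it amplifies. If Brevibacterium is overrepresented in one amplicon, the fit can make up the difference with relatives predicted to amplify only there. Read errors could pad the list further. An average benefit from combining promises nothing for this particular species.

So I need three runs on the whole rind community, configured alike: V1-V3, V4-V5 and joint. From each I'll pull all the B. aurantiacum groups, however minor. A group of n indistinguishable references with frequency f gives each member f/n. After normalizing those values within the species to p, I'll calculate exp(−Σ p ln p), which tells me effectively how many candidates remain.

The creamery gets all three numbers and the least ambiguous list. If a single region wins, I'll look for lopsided counts and one-region additions in the joint output. Selecting by narrowness is unproven, so I'll label the list provisional, test it against both read files, and ask for an isolate for full-length Sanger sequencing.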